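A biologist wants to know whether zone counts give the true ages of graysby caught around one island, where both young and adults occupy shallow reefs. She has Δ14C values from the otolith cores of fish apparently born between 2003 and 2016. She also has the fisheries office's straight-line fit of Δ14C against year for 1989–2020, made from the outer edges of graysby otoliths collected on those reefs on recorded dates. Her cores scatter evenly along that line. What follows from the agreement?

Carbonate formed at time t records a − bt, where b is the annual decline. Suppose a reference reads a + d − bt. Matching a core to it yields the date t + d/b, so estimated minus true age equals −d/b.

A borrowed coral can have a positive d however tightly it fits, concealing underageing. Here the line comes from dated otolith edges of the same species on the same reefs, so d is effectively zero and needs no correction.

She can read the agreement as usual: it supports her counts, to a resolution of about a year.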